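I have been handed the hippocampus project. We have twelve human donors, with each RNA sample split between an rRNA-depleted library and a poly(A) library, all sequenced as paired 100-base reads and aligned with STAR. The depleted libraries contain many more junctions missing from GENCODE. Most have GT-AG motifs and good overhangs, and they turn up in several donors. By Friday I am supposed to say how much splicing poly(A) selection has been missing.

Before counting, I need to know whether these reads were spliced at all. Depleted libraries retain intronic RNA full of repeats. When a repeat read carries an edit or variant, STAR can score it better by splitting it across two neighboring copies. Every donor has those copies, so recurrence proves little, and the motif and overhang can look perfect.

I will run EASTR on all 24 BAM files and the guide annotation. It aligns the 100-base windows around each junction's two splice sites, then checks how often the matching segments occur in the genome and whether the joined exonic sequence exists unspliced. I will remove alignments supporting flagged junctions. Masking all repeats would cost me real exons.

In brain, I should expect roughly 1% of poly(A) spliced alignments to go, and a five- to eightfold larger share after depletion. That does not tell me how many distinct junctions will go, so I must recount them and report each preparation's flagged fraction. Only the remaining excess merits a biological explanation, and even that is unproven.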